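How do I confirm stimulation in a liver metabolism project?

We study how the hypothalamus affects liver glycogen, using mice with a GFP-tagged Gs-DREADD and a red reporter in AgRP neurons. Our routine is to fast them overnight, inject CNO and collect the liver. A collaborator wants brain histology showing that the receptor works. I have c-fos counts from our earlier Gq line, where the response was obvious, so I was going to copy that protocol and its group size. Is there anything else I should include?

Best answer: Change the main stain to phosphorylated CREB (pCREB). In these neurons, Gq induces c-fos with no detectable pCREB increase, while Gs can raise pCREB, and stimulate eating for days, with no detectable c-fos increase. CREB helps regulate Fos, but phosphorylating it does not guarantee induction. Your Gq counts could overstate the expected c-fos difference by tens of percentage points and make a functional line look dead.

Here is how I would set it up.

1. Drop the overnight fast for this cohort. Hunger itself raises pCREB in AgRP neurons and could hide the drug effect. Leave food available and work shortly after lights-on.
2. Assign Gs mice to CNO or saline, and give CNO to reporter-only mice. Fast a separate group for 20 hours to show that the pCREB stain works. Treat some of your Gq mice with CNO to do the same for c-fos.
3. Begin with 1 mg/kg intraperitoneally and perfuse two hours afterwards.
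4. Stain for pCREB, c-fos and GFP. Use an antibody for the tag, as enough receptor to signal may be too little to see directly.
5. For each animal, divide the number of red cells containing pCREB by the total number of red cells and multiply by 100.
6. From a pilot, take the CNO-minus-saline difference, Δ, and the standard deviation between mice, σ. You need roughly 16(σ/Δ)² + 1 mice per group for 80% power at a two-sided 5% level. If Δ were twice σ, that would be five.
7. Report c-fos as secondary and remove no animal for lacking it. Call it unchanged only if the confidence interval for the difference fits inside a margin chosen beforehand.

For independent support, look for hypothalamic Agrp mRNA to rise two- to threefold at two hours, with little movement in Npy.

Keep both markers in your pilot. The split between them rests on sparse evidence, and c-fos might appear at other times or with stronger expression.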